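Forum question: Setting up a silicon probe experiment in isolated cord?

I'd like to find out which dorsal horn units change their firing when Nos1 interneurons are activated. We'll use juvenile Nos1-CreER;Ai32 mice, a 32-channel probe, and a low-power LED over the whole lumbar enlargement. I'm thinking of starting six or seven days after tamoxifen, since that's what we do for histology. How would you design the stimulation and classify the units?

Best answer: Most people would run flash trains, build peristimulus histograms and call the flat ones unaffected. On your schedule, that could discard real targets. A week after tamoxifen, dim pulses depolarize these neurons slightly without firing them, and using a probe downstream doesn't change that. Photocurrents are much bigger at three weeks, so the main fix is your calendar: inject around P14 and record at five weeks.

Next, borrow a patch rig and test labelled cells in the same preparation under the same LED. Score spikes for ten 5 ms flashes at each of 0.1, 2 and 10 Hz, then measure current at −70 mV with a 500 ms flash. Little current and no spikes means trying more time or more light. Skip any rates the cells can't follow.

Start the probe sessions at 0.1 Hz. Any claim of direct input needs patched targets and tetrodotoxin plus 4-aminopyridine. Classify a unit as unaffected only after you've seen that your stimulus fires the Nos1 cells.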